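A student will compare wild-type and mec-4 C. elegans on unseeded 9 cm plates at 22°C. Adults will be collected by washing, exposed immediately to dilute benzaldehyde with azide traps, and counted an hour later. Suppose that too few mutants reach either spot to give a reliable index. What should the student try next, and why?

An impaired strain is being assessed within a period established for a vigorous one. Until enough time passes, delay and failure look identical. Thus an enzyme injected into mouse brain seems not to reach neurons if sought after one day instead of two.

Here, washing clumps the mutants for about 15 minutes, so their chemotaxis is probably underestimated. The odorant disperses during that time, so neither prolonging the assay alone nor excluding the origin makes the comparison fair.

The student should plate both strains without odorant or azide, allow 15 minutes, and verify that the clumps have broken up. Odorant and solvent go on next, and azide 5 minutes afterwards. All plates should then stand for an equal time exceeding 2 hours, with the index calculated only from worms trapped at the two spots.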